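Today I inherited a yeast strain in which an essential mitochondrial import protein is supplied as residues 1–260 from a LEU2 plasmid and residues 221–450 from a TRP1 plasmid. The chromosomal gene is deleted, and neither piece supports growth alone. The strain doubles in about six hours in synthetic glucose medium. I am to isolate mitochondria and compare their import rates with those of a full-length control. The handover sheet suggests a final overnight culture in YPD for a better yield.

An import rate comes from the pooled mitochondria of whichever cells fill the flask at harvest. These constructs share forty codons, so recombination could restore the whole gene. Survival only demands a working protein, and faster revertants would make the import defect look too mild.

Their ratio to split cells multiplies by 2^[t(1/Tr − 1/Ts)], with Tr and Ts the revertant and split doubling times. Assuming three and six hours, that is sixteenfold per day.

So I am dropping the YPD step. Every plate, starter, preculture and main culture will use 0.67% yeast nitrogen base, 2% glucose and supplements without leucine and tryptophan, at 30°C. The control, carrying both markers, gets the same medium. Going from OD600 0.05 to 0.8 will take 24 hours. I will harvest in logarithmic phase and add flasks if I need more material.

Evidence for overnight reversion is limited to one strain, and recombinants might keep both markers. I will therefore blot each preparation for both fragments beside the control and discard any containing full-length protein.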